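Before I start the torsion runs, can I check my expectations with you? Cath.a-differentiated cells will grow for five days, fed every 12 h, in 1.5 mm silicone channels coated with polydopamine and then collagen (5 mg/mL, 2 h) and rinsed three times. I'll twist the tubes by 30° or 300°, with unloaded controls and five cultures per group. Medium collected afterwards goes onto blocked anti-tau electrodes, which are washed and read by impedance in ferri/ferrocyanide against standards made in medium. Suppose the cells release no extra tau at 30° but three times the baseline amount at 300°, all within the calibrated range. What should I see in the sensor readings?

Your electrodes report how easily ferri/ferrocyanide exchanges electrons with the surface. Captured tau hinders that exchange and raises the charge-transfer resistance, but anything else that stays attached after washing could do so too. Standards made in medium account for the ordinary background, so what matters is whether twisting adds something new.

The coating is one candidate, since a 300° twist could crack the polydopamine and shed fragments or collagen. However, the film is very thin and lies beneath the collagen, and three rinses followed by about ten medium changes should have removed most loose material. Whatever came off would then have to stick to a blocked electrode and survive washing in amounts that rival specific tau binding. Free dopamine is electroactive, but it should be washed away before you read in fresh probe solution. I'd expect a small contribution at most.

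Damaged cells could also release other proteins. These face the same blocking and washing, and should add little to the nonspecific background of culture medium. If there were no extra tau, I would therefore expect all three groups to read about the same. Medium from a coated, cell-free tube twisted by 300° would be an easy check on shedding, and an irrelevant-antibody electrode would check for cell debris.

With the release you describe, you should see the 30° cultures matching the unloaded controls within scatter, and the 300° cultures giving a higher charge-transfer resistance, visible as a wider semicircle on the Nyquist plot. Don't expect the resistance itself to triple. These sensors usually respond roughly to log concentration, so threefold more tau gives about half the step between tenfold standards. Converted through your curve in medium, the readings should come out at about baseline for 30° and about three times baseline for 300°.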